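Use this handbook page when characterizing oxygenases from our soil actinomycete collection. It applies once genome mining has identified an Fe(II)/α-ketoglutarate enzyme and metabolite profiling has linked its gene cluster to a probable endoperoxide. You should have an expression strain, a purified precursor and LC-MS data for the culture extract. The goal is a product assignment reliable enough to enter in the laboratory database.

1. Keep chelators out of purification buffers, because the assay depends on metal that stays with the protein.
2. Leave iron out of the main reaction. This matters most, since the usual supplement can turn an endoperoxide into an isomer that mass alone cannot distinguish.
3. Mix about 10 µM enzyme, 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5. Sample over 2.5 hours at 30 °C to catch changing products.
4. Prepare a duplicate with 100 µM FeSO₄, because the effect is sparsely documented and may not apply to your enzyme.
5. Check cofactor dependence by separately adding 1 mM EDTA and omitting α-ketoglutarate. Tightly held iron may survive EDTA.
6. Avoid acid when quenching, since it also promotes rearrangement.
7. Compare retention times at equal mass, and distrust any replacement peak caused by iron.
8. Scale up the condition that preserves the original peak. Support NMR with hydrogenolysis over palladium on carbon, which should add 2.016 Da, because spectra reveal peroxide bonds only indirectly.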